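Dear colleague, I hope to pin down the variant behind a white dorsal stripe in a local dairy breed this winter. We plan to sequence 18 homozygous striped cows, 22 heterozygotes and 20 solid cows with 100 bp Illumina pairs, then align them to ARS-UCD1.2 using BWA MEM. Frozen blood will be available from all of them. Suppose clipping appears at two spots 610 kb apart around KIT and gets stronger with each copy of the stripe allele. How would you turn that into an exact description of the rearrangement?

Begin by finding out whether the chromosome is altered at each spot. With this kind of data at cattle KIT, one segment absent from the reference can give two clipping clusters, one at its real location and one at a distant site that is intact. The aligner lacks the reads' source and settles for the best partial match. More copies of the allele supply more reads to both places, so even a clean dosage trend does not justify joining them.

Here is the order I would work in.

1. Prepare high-molecular-weight DNA from a few homozygous striped cows and a few solid cows. Leave the heterozygotes out of this stage, since their shorter allele has the advantage in PCR.

2. Design a primer pair around each spot, in flanking sequence where reads align cleanly. Covering both spots in both genotypes matters most, because finding a change at one tells you nothing certain about the other.

3. Run long-range PCR. Start annealing at 70°C and lower it by 1°C per cycle for 10 cycles, then run 25 cycles at 60°C. Extend at 68°C, allowing 13 minutes for a 13 kb product.

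4. Compare product sizes on 1% agarose and obtain long-read sequence from each. Where striped homozygotes match ARS-UCD1.2 from one flank to the other, the site is intact.

5. Build a consensus of the differing allele and correct it with your short reads. Use BLAST to position it, splice it into the reference and adjust the junctions until clipping there ends.

6. Realign all 60 cows and examine both spots again. Expect the abnormal alignments to be largely gone from both. Judge any remaining cluster by the long reads spanning it in a striped homozygote.

For the final description, give the recovered sequence and its junction coordinates, show both spots before and after remapping, and name as breakpoints only those seen in the long reads.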